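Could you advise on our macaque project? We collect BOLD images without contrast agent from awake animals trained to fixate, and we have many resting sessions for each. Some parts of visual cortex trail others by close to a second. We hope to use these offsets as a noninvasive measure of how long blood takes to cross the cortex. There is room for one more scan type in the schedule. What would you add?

Add a wide-field reversing checkerboard, 6 seconds on and 24 seconds off. It drives visual cortex almost simultaneously, which tests whether your offsets require anything to travel. In healthy humans, such offsets most likely reflect how quickly local vessels respond more than when blood arrives. That evidence is narrow, other laboratories' findings are mixed, and it needs checking in your monkeys.

Filter the resting series to 0.01–0.1 Hz and interpolate to 0.2 seconds. Assign each voxel the shift, within ±6 seconds, that correlates best with mean gray matter. Discard peaks below roughly 0.3, after verifying that threshold against a null that allows for autocorrelation. Map stimulus lags against the activated area's average. Center both maps, correlate their shared voxels, and test the Fisher-transformed values across runs.

If they agree, describe the offsets as probable response delays. Removing the global signal is unlikely to isolate transit, since local network fluctuations inherit those delays too. Arrival and response probably covary, so transit time would need its own measurement, such as multi-delay arterial spin labeling.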